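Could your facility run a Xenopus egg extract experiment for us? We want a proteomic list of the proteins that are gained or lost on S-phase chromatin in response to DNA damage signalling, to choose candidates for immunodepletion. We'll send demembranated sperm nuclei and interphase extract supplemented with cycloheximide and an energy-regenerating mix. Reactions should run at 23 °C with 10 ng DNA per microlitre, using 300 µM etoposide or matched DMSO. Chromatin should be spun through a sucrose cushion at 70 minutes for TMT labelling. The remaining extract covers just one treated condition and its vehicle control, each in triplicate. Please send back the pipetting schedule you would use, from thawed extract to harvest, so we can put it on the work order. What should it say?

The sperm chromatin must first decondense, load MCMs and acquire a nuclear envelope before origins can fire, probably around 30 minutes. Ten nanograms per microlitre is roughly 3,000 nuclei, which good extract should handle. Cycloheximide keeps it out of mitosis without preventing replication, and dilute, matched DMSO should be harmless.

If etoposide is present from the start, it meets topoisomerase II while the chromatin is still being remodelled. It could disturb nuclear assembly, although results on this differ between labs, and early signalling could suppress origin firing. The treated pellet might then contain chromatin that barely entered S phase, making every replisome protein look lost in response to damage. With only one comparison, I couldn't untangle that.

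Adding the drug once forks exist lets both arms enter S phase identically and gives the lesions forks to obstruct. Later origins may still be suppressed, and the control may be finishing by 70 minutes, so some differences will still reflect fork number or direct topoisomerase trapping. The cushion will lose weak binders, but should do so similarly in both arms.

I would write the order as follows. Thaw the supplemented extract on ice and pool it. At time zero, add sperm to 10 ng DNA per microlitre, mix gently and incubate at 23 °C. At 30 minutes, check a drop for round, enclosed nuclei, proceeding only once they have formed. Divide into six equal reactions using wide-bore tips. At 35 minutes, add 0.5 microlitres of 60 mM etoposide per 100 microlitres to three and the same volume of DMSO to three, alternating tubes. At 70 minutes from sperm addition, dilute in ice-cold isolation buffer in the same order, spin through sucrose, wash the interface and freeze the pellets for TMT labelling. I am fairly confident that delayed addition will give the more useful candidate list, although the best minute depends on how quickly this batch of extract assembles nuclei.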